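A surface chemist would expect slower reagent flow to leave a thicker coating. When diazonium and iodide streams coat graphite, that holds only so far, and then the coating thins. Iodine probably gathers in the sluggish liquid and destroys the radicals that make the film.

Cell biologists meet something similar. Leave breast cancer cells in one medium for days, and estradiol may hardly stimulate growth, probably because secreted factors pile up. Daily replacement helps. Both systems appear to rewrite their own surroundings when nothing carries their output away.

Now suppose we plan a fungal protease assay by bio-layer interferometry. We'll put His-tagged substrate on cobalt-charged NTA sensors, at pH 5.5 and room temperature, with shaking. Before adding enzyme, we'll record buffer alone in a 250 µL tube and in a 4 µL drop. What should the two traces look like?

The drop is our stagnant liquid, and the output is substrate loosened by acid. In the tube, expect it to disperse, giving a decline you could mistake for cleavage. In the drop it may rebind, so this time accumulation is welcome.

On nickel, drops essentially stop net loss, probably by that route. For cobalt, it's only a suspicion. So wash for 60 seconds in a tube, then 30 seconds in a fresh drop, and look for a level blank over your whole measurement time. If you get one, run proteolysis by replacing the wash drop with 4 µL of enzyme. Otherwise, change the capture chemistry.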